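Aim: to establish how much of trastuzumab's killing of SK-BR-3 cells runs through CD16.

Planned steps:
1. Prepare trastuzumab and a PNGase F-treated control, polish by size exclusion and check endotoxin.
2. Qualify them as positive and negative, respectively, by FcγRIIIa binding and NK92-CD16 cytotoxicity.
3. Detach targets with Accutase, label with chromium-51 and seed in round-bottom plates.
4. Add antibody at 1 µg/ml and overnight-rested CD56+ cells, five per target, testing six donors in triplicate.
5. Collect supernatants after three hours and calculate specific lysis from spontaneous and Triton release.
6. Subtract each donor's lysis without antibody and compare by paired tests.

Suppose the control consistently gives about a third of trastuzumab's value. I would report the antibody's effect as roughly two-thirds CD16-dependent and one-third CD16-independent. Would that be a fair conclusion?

Your subtraction assigns everything the deglycosylated antibody does to routes other than CD16, so it matters what else could produce that remaining third. Natural killing is already accounted for by each donor's antibody-free wells. Size exclusion and endotoxin testing make aggregates and contamination unlikely explanations, and any effect of Accutase on the targets is shared by both arms. Trastuzumab does inhibit HER2 signalling, but that mainly slows growth over days and should release little chromium in three hours.

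The weak point is treating the control as completely invisible to CD16. Removing the Fc glycan greatly reduces affinity, but may leave weak binding, and a little undigested antibody could survive both digestion and size exclusion. SK-BR-3 cells carry roughly a million or more HER2 molecules each, and 1 µg/ml should coat them densely. Many weak contacts, or a small fraction of intact Fc regions, could then trigger killing despite a negative binding assay. Because intact trastuzumab is probably on its response plateau, a large loss of potency could still leave a third of the lysis.

The NK92-CD16 qualification helps, but it establishes inactivity only at that cell line's activation threshold. Rested primary NK cells can differ in CD16 density, receptor glycosylation and signalling strength, and may respond to a stimulus that the line misses. Consistency across donors would not resolve this, since all receive the same preparation. There is also no obvious alternative receptor to explain so much killing, as CD32 on some donors' NK cells is itself sensitive to Fc deglycosylation.

I would not report that split yet, because it risks labelling residual CD16 activity as CD16-independent. Add one test with the donor cells: saturating anti-CD16 blocking Fab, against a matched control Fab, across both antibody arms and the antibody-free baseline. If the remaining third disappears, it too ran through CD16. I am fairly confident that much of it will, and until then you can say only that deglycosylation reduced killing by about two-thirds.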